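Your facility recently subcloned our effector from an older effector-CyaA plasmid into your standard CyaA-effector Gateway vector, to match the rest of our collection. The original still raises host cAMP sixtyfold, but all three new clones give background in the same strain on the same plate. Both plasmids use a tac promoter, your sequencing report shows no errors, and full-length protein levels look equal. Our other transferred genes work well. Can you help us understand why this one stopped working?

The likeliest cause is our moving CyaA to the N terminus. Your effector may have an N-terminal secretion signal, as type III substrates do, and this generally stops working with a large domain in front of it. Even with type IV secretion, where signals are typically C-terminal, some substrates are delivered efficiently only as effector-CyaA, perhaps because the reporter otherwise disturbs folding or chaperone binding. The protein is then made normally but not delivered, which fits the clean sequence, equal expression and three identical failures. Your other proteins may tolerate this arrangement because they use C-terminal signals, but even proteins sharing a domain can prefer opposite orientations.

I would proceed as follows:

1. Keep using the original plasmid, since this failure does not undermine its result.
2. Have us rebuild it in an effector-CyaA destination vector. The entry clone needs a start codon, no stop codon and the correct frame into CyaA. Including the native ribosome binding site, with no upstream in-frame start, keeps att-encoded residues off the N terminus.
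3. For a quick check, assay bacterial lysates of both versions with ATP and calmodulin. Similar cAMP production points to failed delivery. An inactive new fusion instead suggests misfolding, which restoring the original orientation should also fix.
4. Test the rebuild beside the original and in a secretion-deficient strain. If it stays negative, check whether the old insert also carried a chaperone gene or extra upstream coding sequence.

Any other genes that scored negative only as CyaA-effector fusions are inconclusive, however well expressed, and deserve a retest in the opposite orientation.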